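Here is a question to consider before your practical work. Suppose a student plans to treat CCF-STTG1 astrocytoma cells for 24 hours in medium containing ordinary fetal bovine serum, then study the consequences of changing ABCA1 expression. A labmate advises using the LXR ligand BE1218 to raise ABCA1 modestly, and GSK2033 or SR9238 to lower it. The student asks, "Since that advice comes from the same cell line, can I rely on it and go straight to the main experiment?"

No, the student needs one short check first. The labmate is right to separate these compounds, even though they are chemical cousins all published as inverse agonists. In this cell line, with charcoal-stripped serum, BE1218 lifts an ABCA1-promoter reporter partway, and GSK2033 and SR9238 take it below vehicle. Purified LXRβ lends support, because only BE1218 of the three recruits the coactivator SRC1.

But notice that our student is changing two things. The serum retains its sterols, and the target is the cell's own gene. The directions are unproven under those conditions. BE1218's effect could depend on basal LXR activity, and the other two may work by counteracting endogenous sterols, so the medium could matter.

Take the advice as your starting assignment. In the actual medium, set up three wells each of vehicle, the agonist T0901317 and every ligand at its intended dose. After 24 hours, measure ABCA1 mRNA and viability. Confirm that T0901317 raises the transcript and that the cells are healthy. Then use whatever exceeds vehicle to raise ABCA1, and whatever falls below it to lower ABCA1.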